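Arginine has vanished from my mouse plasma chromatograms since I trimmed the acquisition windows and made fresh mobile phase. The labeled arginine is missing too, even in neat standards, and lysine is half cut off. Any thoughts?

Most likely, the fresh mobile phase shifted retention and arginine now elutes outside its trimmed window. Losing the labeled standard in neat solution rules out your plasma, and the clipped lysine fits, since these basic amino acids are especially sensitive to buffer strength, pH and ion-pairing reagent.

Inject a neat standard with the old wide windows, or unscheduled across the whole run. Watch m/z 175 to 70 for underivatized arginine, and compare retention times with your last good run.

If the peaks have moved, remake the mobile phase, checking the salt, acid and organic proportions. On HILIC, weaker buffer usually makes both elute later. Equilibrate for at least 20 column volumes and confirm stable retention over three injections. A small, stable shift with good separation only needs recentered windows.

If arginine appears at its old time, the edit was at fault, so correct the window limits and check that neither transition was deleted or disabled. If it is still missing, extend the strong solvent hold, then inject without the column. Signal there suggests it is being retained, while none points to the standard or MS settings.

Allow about a minute either side of these peaks, and set the windows using a plasma extract too, because matrix can shift retention. Reinject the affected samples with fresh calibrators, since the clipped lysine areas are also unusable.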